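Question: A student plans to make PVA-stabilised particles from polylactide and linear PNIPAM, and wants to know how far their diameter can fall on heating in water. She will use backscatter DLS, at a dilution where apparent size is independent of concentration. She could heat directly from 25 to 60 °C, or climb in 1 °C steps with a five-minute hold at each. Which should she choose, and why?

Model answer: Multiple scattering would ordinarily be the first concern, but independence of concentration shows that the sample is dilute enough. The important feature is that chains with no permanent links between them will pass through a phase transition. Components free to regroup can be arrested in different states according to how quickly conditions change, so identical final temperatures need not give identical structures.

In the closely related PLGA blends, faster heating gives smaller particles, possibly by nucleating more globules, and the difference persists in water. Slow steps can conceal nearly all of a twofold fall in diameter. For polylactide this is only a suspicion, but it means that the staircase could make a useful material look inert.

She should choose direct heating. She should read at 25 °C, heat to 60 °C at 10 °C/min or more, and read again after about 30 seconds, confirming recovery on cooling. A separate run, with 1 °C steps from 30 to 36 °C and then 38, 40 and 60 °C, will locate the transition. If the suspicion is right, that run should finish at a larger diameter. In that event she should test continuous ramps from 0.1 °C/min upwards, resetting at 25 °C each time, and report each reduction with its heating rate.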